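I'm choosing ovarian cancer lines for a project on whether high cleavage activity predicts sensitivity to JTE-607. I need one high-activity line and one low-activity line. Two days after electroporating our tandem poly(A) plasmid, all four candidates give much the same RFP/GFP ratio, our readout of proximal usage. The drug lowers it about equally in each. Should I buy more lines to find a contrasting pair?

Integrate your reporter into the existing lines with piggyBac before buying others. Transient delivery can flatten differences in both baseline usage and inhibitor response, even though the drug visibly works. Select three independent pools per line for around two weeks, letting free plasmid disappear. Rank the lines by median log2(RFP/GFP), after subtracting each line's value from a control lacking the proximal site. Then repeat the drug treatment, expecting a steeper decline where activity is higher. This approach has had little testing, so verify your chosen pair against endogenous proximal-to-distal ratios.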